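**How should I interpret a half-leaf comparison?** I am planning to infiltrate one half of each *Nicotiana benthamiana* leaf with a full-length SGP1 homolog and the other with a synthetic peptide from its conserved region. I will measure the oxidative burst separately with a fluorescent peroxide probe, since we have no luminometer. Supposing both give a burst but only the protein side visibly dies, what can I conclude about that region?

**Best answer:** That pattern can arise from missing residues or from presenting the right residues as a free peptide, and your leaf halves differ in both respects. Some SGP1-family segments leave tissue looking healthy as peptides but kill when joined to His-tagged maltose-binding protein, though this doesn't work for every homolog.

Try 1, 10 and 50 µM peptide first. If the tissue survives, infiltrate that fusion, carrying precisely the same residues, at 1 µM opposite identically purified carrier. If just the fusion side dies, switch to fusions for death mapping and keep peptides for the burst.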